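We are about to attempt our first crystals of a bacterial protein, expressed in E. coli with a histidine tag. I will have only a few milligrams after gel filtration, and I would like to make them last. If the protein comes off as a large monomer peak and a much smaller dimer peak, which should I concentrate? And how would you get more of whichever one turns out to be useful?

Concentrate both, in separate tubes, and screen them as soon as they leave the column. The larger peak is not necessarily the useful one. In a reported example of this kind of protein, crystals come exclusively from the small dimer pool. Your own screens will show whether that holds for yours.

Freeze the spare protein in liquid nitrogen, and make sure a thawed sample crystallizes before treating it as your supply. In that example, refrigeration produces more dimer but progressively spoils crystallization, so a growing peak is no reason to leave your batch in the fridge.

If your dimer gives a repeatable hit and you need more, set replicate drops with it fresh. Leave a little unseparated protein or monomer from that batch at 4 °C for three days. Separate it, then immediately set its dimer using the same concentration and condition. Try ageing a larger amount only if those drops do as well as the fresh ones. If they do worse, or if monomer is what you need, make another preparation.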